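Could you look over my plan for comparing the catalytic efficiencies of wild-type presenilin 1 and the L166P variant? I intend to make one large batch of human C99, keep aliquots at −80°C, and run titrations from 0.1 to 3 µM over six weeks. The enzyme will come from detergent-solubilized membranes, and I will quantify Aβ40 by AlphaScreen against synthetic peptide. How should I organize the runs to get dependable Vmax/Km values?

Replace the big batch with one purification per run. In at least one such assay, frozen C99 reportedly stays highly active at saturation yet gives scattered low-substrate readings, particularly beyond a week of storage. Those points largely determine Vmax/Km, and good synthetic standards cannot vouch for them.

If aliquots are unavoidable, first run triplicate 0.1 µM reactions and read three twofold dilutions against standards containing matching C99. Accept the stock provisionally only if replicates and dilution-corrected concentrations agree, then compare it once with fresh material. Otherwise, run both presenilins side by side immediately after each purification.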